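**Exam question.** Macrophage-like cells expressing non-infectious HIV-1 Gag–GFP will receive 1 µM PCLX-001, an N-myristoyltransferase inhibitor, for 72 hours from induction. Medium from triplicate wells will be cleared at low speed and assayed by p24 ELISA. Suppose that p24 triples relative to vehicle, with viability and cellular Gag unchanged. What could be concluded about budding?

**Model answer.** One signal is standing for one of several possible pools. If the others register too, the pool of interest is overestimated. Likewise, labelled malate in a maize leaf exaggerates the photosynthetic pool, probably because other malate slowly picks up label.

Here the ELISA detects free antigen as well as particles, so "budding has increased" doesn't follow. Only total supernatant p24 has risen.

In such cells, blocking myristoylation raises that total while particles become undetectable, apparently through release of soluble Gag. Budding needs its own measurement. Pellet the cleared medium through 20% sucrose at about 120,000 g for an hour, and blot equal proportions for Gag. The treated pellet should contain far less than the vehicle pellet.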